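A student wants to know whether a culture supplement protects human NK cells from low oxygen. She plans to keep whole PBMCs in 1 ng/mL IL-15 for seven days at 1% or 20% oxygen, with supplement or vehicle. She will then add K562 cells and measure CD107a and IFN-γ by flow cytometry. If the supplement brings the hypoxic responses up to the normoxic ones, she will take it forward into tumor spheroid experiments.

**1. Why could her plan endorse a useless supplement?**

By day 7, even untreated hypoxic cells tend to match controls for CD107a and exceed them for IFN-γ. The likely reason for the IFN-γ reversal is that normoxic cells divide and lose output, while hypoxic cells barely divide. Her success criterion could be met without any protection.

**2. How should she test for protection?**

She should keep whole PBMCs, since enriched NK cells show little deficit against K562, and challenge on day 3 for five hours at the assigned oxygen level. For each donor and treatment, she divides the background-subtracted percentage positive at 1% by that at 20%. Protection requires a vehicle ratio below 1 and a supplement that raises the hypoxic response itself, so she must inspect both arms. Evidence for this timing is limited, and she should first pilot both days in a few donors.

**3. What should she check before starting spheroids?**

She should measure target death directly. Killing remains impaired on day 7 even when degranulation looks normal.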